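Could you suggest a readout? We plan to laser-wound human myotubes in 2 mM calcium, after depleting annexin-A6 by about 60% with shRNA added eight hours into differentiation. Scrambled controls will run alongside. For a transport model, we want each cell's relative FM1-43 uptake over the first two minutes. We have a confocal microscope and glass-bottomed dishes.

This resembles experiments in which an early signal gives too rosy a picture, because failure comes after recording stops. When partly depleted myotubes are scored for successful repair, about half the traces can defy classification, and obvious leaks can undercount the cells lost an hour later. Findings are mixed, so people asking that question should check cell fate on gridded dishes.

That error requires the signal to substitute for some later outcome. Your model takes early uptake itself, so even a slow rise is a valid measurement.

Use ordinary dye imaging. Take a baseline, wound about one square micrometre, and record every one to two seconds for two minutes at fixed, unsaturated settings. Subtract background and report every curve.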